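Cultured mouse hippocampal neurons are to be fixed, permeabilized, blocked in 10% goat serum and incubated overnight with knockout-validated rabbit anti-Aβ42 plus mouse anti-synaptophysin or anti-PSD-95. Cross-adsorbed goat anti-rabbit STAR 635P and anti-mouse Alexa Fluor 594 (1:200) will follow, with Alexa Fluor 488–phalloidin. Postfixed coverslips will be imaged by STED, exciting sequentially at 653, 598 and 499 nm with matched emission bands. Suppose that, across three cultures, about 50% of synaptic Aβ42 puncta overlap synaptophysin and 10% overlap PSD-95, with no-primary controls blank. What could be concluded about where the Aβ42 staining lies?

Your blank no-primary controls exclude secondaries sticking to the cells, but they do not test channel leakage or binding to the wrong primary, so I considered whether either could create the overlap. Alexa Fluor 594 is barely excited at 653 nm, and although STAR 635P absorbs at 598 nm, little of its emission falls in a matched 594 band. Sequential acquisition and cross-adsorbed secondaries should leave only a small residue. Both markers also use the same secondary and dye, so substantial crosstalk should make PSD-95 puncta look Aβ42-positive too. It is unlikely to explain a fivefold difference.

Marker geometry deserves some thought as well. Synaptophysin fills a vesicle cluster, whereas PSD-95 marks a thin plate, so the former collects more chance overlap and the latter misses peptide deeper in the spine. This limits how literally you can take the fivefold figure. However, reversing the order would require nearly all of the unassigned 40% to be postsynaptic, and your phalloidin channel lets you see whether those puncta lie in spines. STED should separate much of the vesicle cluster from the density in side-on synapses, although some overlap will remain along the optical axis.

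With a knockout-validated antibody, you could reasonably conclude that synaptic Aβ42 staining in these cultures is preferentially presynaptic, associated with synaptophysin-positive vesicle clusters, with much less at the postsynaptic density. The percentages describe puncta rather than amounts of peptide, and they do not show that Aβ42 is inside synaptic vesicles themselves.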